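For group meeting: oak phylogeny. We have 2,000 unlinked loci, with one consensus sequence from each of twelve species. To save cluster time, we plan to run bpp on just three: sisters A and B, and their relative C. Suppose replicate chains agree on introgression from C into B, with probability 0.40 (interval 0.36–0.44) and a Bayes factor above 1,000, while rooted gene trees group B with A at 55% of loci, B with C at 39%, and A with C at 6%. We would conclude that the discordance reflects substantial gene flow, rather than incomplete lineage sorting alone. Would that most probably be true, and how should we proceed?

The first thing I would check is whether the gene trees support your conclusion without bpp. Incomplete lineage sorting alone predicts equal frequencies for the two minority topologies, and you would have about 780 loci against 120. Sampling noise cannot explain that. Random gene tree error tends to even out those counts, and although rate differences or poor rooting can skew them, a gap this large would need severe bias among close relatives.

Consensus sequences hide heterozygosity, which can distort estimated times and population sizes, but I see little reason for them to favor B with C so strongly. Persistent structure in the ancestral population could produce asymmetry. It would have to be strong and long lasting, though, and oaks are wind pollinated and hybridize readily, so gene flow is much more plausible.

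Then there are the species you leave out, which were still exchanging genes with their neighbors. Suppose a lineage that branched off before C contributed genes to A. At those loci A would be pulled away, leaving B and C together in just the excess you describe. Flow from B into C could also produce it. A model offering only C into B could absorb either history with a narrow interval and a huge Bayes factor, because its competitor allows no gene flow at all. Agreement between chains would not expose that.

But both alternatives are still substantial gene flow. They threaten the donor, the recipient and the meaning of 0.40, none of which your stated conclusion depends on.

So yes, your conclusion is very probably true, and I would go ahead with the three species run. Present it as evidence for gene flow beyond lineage sorting, with the direction and proportion described as conditional on the fitted model. Only if you want to name C as the donor would I spend cluster time comparing against reverse flow and an outside donor into A.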